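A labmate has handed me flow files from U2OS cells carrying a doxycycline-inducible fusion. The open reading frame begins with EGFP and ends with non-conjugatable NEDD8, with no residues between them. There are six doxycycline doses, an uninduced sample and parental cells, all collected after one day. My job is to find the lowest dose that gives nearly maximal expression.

Which end is NEDD8 on? Placed directly at GFP's N-terminus, non-cleavable NEDD8 suppresses fluorescence in mammalian cells and hides accumulation, which would mean adding a linker and comparing signal with protein. Here it is at the C-terminus, an arrangement not known to lose fluorescence, so I see no reason to reclone.

I'll gate intact single cells, subtract the parental background and plot mean fluorescence against dose. After checking the histograms for a nonresponding population, I'll recommend the lowest dose that reaches the plateau.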